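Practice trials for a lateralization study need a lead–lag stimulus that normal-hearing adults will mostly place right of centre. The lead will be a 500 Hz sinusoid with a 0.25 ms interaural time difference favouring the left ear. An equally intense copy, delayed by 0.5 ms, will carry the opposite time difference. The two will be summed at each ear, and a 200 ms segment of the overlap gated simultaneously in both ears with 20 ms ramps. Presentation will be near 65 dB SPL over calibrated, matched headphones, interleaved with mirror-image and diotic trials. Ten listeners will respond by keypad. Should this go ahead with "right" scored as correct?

The precedence effect would ordinarily pull a lead–lag pair towards the leading side, here the left. That depends on the lead arriving first in an audible way. Because the segment is cut from the overlap and gated simultaneously at both ears, no leading onset survives. Each ear receives a single 500 Hz tone, and its position depends on the summed phases and amplitudes.

The left ear receives components at 0 and 0.75 ms, and the right ear at 0.25 and 0.5 ms. Both pairs are centred on 0.375 ms, and neither is separated by more than half the 2 ms period, so the resulting tones are in phase. There is therefore no residual time difference to favour either side.

The amplitudes do differ. The left components are 135 degrees apart and sum to about 0.77 times one component, while the right components are 45 degrees apart and sum to about 1.85 times. The right ear is thus about 7.7 dB more intense. Although distant sources seldom produce such a difference at 500 Hz, listeners remain sensitive to it over headphones, with thresholds near 1 dB. The zero time difference may keep the image from being fully lateral, but it should lie clearly right of centre.

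Rightward answers could also arise from earphone imbalance or a keypad preference. Matched, calibrated headphones make the former far too small, and the mirror-image and diotic trials would expose either. The 20 ms ramps suppress clicks, and at around 65 dB SPL the weaker ear remains well above threshold. A rightward response would reflect the level difference and would say nothing about perceptual weighting of the lag, but practice trials only require a dependable side.

The stimulus should go ahead as specified, with "right" scored as correct and "left" for its mirror image. It is very likely that most of the ten listeners will hear it that way.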